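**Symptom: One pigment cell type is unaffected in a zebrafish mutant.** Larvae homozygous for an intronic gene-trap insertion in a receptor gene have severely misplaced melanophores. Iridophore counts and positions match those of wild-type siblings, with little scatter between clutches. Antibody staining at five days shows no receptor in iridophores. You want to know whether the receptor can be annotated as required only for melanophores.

**Possible cause:** Some transcripts may skip the cassette and encode normal receptor. A supply too small for melanophores could still satisfy iridophores. Neither the severe defect nor the consistency between clutches rules this out.

**Action:**

1. Establish a heritable deletion that disrupts the coding sequence early. This is the decisive test.
2. Outcross it to the strain carrying your insertion, select fish with only the deletion, and intercross them.
3. Verify by western blot, using a validated antibody, that homozygotes lack the receptor.
4. Score both pigment cell types in deletion and insertion homozygotes at the same stage. Score wild-type and heterozygous siblings separately.
5. Look for normally spliced message and full-length receptor in insertion homozygotes, since phenotypes give only indirect evidence of leakage.
6. Reexamine iridophore expression at earlier stages by single-cell sequencing or whole-cell imaging of endogenously tagged receptor.

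**Interpretation:** An iridophore defect in deletion fish shows a shared requirement. If the alleles agree for every readout, keep using the insertion. Until you know, annotate iridophores as having no detected defect with this allele.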